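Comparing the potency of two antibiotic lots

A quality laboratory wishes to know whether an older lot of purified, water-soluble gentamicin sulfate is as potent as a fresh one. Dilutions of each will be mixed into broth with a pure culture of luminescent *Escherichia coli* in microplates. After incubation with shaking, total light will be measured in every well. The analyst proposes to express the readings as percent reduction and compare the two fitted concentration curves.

The light from a reporter culture reflects both the number of cells and their metabolic activity, so a decrease can be assigned to a drug only when other influences are held constant. That condition fails when a candidate producer grows in the same well. Co-culture can itself weaken or strengthen the glow, which is why producer screens demand readings at background and then confirm them by another assay.

Here each well holds one organism and a known amount of dissolved compound, evenly mixed. Treated and untreated wells differ only in the gentamicin they receive. Intermediate readings are therefore valid measurements, and reducing them to dark or bright would throw away the most informative part of the curve.

1. Prepare matching twofold dilutions of both lots in the same batch of broth, spanning no effect to full suppression.
2. Inoculate at least three wells per concentration from one reporter suspension, keeping the final volumes equal. Put drug-free cultures and sterile broth blanks on every plate.
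3. Incubate the lots together and read them at the same time, while the untreated signal is strong and within the detector's linear range.
4. For each reading L, calculate percent reduction as 100 × (U − L)/(U − B), where U is the untreated mean and B is the blank mean.
5. Fit a sigmoid against log concentration for each lot. Check that both plateaus are covered and that the slopes are similar enough for one ratio to describe the difference.
6. Find the concentration of each lot that halves the light, and repeat on separate days to estimate its precision.

The analyst should proceed with the graded readings as proposed and report the older lot's relative potency as the fresh lot's half-effect concentration divided by that of the older lot.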